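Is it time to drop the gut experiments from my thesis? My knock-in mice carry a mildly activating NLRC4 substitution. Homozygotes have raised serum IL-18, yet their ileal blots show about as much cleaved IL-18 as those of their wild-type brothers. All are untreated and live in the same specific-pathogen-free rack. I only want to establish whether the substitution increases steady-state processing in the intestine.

Compare germ-free mutants and wild types before giving up, and include both genotypes from your current rack. Resident bacteria stimulate so much gut IL-18 that brothers can look identical despite a mildly overactive inflammasome. In sterile animals, wild-type levels approach zero, which can expose continued processing in mutants. Your serum finding helps justify the months of rederivation.

Blot whole ileum from all four groups together, quantify the cleaved band, and test the genotype-by-housing interaction. The evidence across alleles is thin, so check that removing microbes really weakens your wild-type band.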